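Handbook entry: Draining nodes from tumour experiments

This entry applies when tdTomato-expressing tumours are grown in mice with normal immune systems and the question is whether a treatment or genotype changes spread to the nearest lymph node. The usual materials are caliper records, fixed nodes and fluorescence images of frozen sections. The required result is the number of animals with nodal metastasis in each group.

These hosts can make antibodies against tdTomato, and their follicular dendritic cells can accumulate it whether or not tumour cells arrive.

1. Collect at matched primary sizes, because growth influences spread.
2. Stain for CD21/35 and IgD to locate these cells within follicles, because CD45 exclusion leaves them in.
3. Omit fluorescence following CD21/35-bright networks, because it makes uninvolved nodes look positive.
4. Score only intact, nucleated, reporter-filled cells, because transferred protein also glows.
5. Record the omitted area, because evidence beyond one mammary model is lacking.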